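Dear colleague,

Whenever we set a deadline by prompt responders, we risk recording the tardy ones as incapable. Consider mutant mice with deficient uterine glands and a weak progesterone response. The implantation signal LIF does nothing for them on the normal day, yet works a day later, once the uterus is ready. A treatment can only be judged when its recipient has reached the right state. Now to your proposal.

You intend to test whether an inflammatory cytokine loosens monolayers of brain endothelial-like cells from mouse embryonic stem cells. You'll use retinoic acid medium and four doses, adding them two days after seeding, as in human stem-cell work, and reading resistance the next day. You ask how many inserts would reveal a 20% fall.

Your cytokine, like the LIF, would arrive by another system's calendar. With little barrier yet to lose, you might underestimate its effect, or mistake slowed formation for damage. Extra inserts would cure neither problem, and keeping them longer wouldn't be enough, because the dose itself must move.

These cells stand near 140 Ω·cm² on day 3, reach 350–400 around day 7, and hold near 350 through day 11. Grow them on collagen IV/fibronectin, which more than doubles resistance relative to laminin-511, and feed them daily with retinoic acid. Once readings are steady, dose on day 7 or 8 alongside vehicle controls. Calculate your sample size from the variation among those mature layers, across independent differentiations.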